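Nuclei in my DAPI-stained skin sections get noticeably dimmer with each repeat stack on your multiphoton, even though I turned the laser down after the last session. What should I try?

This is most likely bleaching from the accumulated scanning, so try fewer passes over each nucleus. Turning the laser down gains little if you average more or scan more slowly to compensate. Fixed DAPI's bleaching can fall roughly in step with its signal, leaving about the same loss for the same image quality.

First, image a neighboring, unscanned area, or zoom out. A dim rectangle where you scanned confirms bleaching. In that case, try these in order:

- Reduce the exposure. Start with 0.4 to 0.5 µm pixels, 1 to 1.5 µm steps, 1 to 2 µs dwell and one or two averages, and keep live viewing brief.
- Remount in fresh antifade, such as Vectashield or ProLong, especially if the sections are in PBS or plain glycerol.
- Strengthen weak staining with 1 µg/mL DAPI for 10 to 15 minutes, or longer for thick sections, so that you need less light.
- Use about 750 to 780 nm, and compare two or three powers on fresh fields at similar image quality, since the trade may differ with wavelength and mountant. Watch pigmented epidermis, because melanin absorbs the beam and can burn.

If unscanned areas are dimmer too, check for drying immersion water or focus drift, then ask us to measure the power at the objective.

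Faded sections can usually be restained. If you need many repeats, collect DAPI only in the first and last stacks, and image the other channels at 900 nm or above where your labels allow.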